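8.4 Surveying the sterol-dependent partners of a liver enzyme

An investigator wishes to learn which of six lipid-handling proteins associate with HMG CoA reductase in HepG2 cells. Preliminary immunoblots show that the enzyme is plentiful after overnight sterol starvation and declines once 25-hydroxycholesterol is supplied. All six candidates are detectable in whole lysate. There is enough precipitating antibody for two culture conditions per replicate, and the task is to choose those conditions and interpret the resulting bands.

The significant feature is that one stimulus both recruits the partners and destroys the bait. This invites routine use of a proteasome inhibitor, which can change what the bait carries. MG-132 can increase recovery of reductase and associated Insig-1 while diminishing associated UBIAD1. A survey may therefore miss a partner despite excellent controls. Including the compound in both conditions is no remedy, as it may blunt the very recruitment being measured.

**When only two conditions are affordable, neither should contain proteasome inhibitor.** Brief stimulation conserves the bait instead.

1. Establish the harvest time with an inhibitor-free time course, following bait and partners. A suitable starting point is 45 minutes. Some decline in reductase is acceptable, and weak recovery calls for larger cultures.
2. For each experiment, starve cells of sterols for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate.
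3. Add vehicle or 1 µg/ml 25-hydroxycholesterol to the same medium and incubate at 37°C for the chosen time. Supply no geranylgeraniol or further mevalonate, because abundant isoprenoids relocate UBIAD1 to the Golgi.
4. Prepare cold lysates in 1% digitonin with protease inhibitors and immunoprecipitate. The IgG control receives sterol-treated lysate.
5. Express binding as background-corrected partner signal divided by precipitated reductase signal. Confirm that sterol raises this value for both Insig-1 and UBIAD1.

When supplies allow, a four-arm design crossing sterol with inhibitor is preferable, since stabilization helps some partners. A candidate examined only with the drug should be described as undetected in proteasome-inhibited cells until it has been tested both ways in parallel.

The weakening effect is sparsely documented, and its size, frequency and mechanism are unsettled. The four-arm design checks for it in the cells at hand. Product accumulation is one possible cause, so enzymes under product feedback deserve particular care. Inhibitors remain suitable for detecting ubiquitinated reductase or establishing that its degradation requires the proteasome.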